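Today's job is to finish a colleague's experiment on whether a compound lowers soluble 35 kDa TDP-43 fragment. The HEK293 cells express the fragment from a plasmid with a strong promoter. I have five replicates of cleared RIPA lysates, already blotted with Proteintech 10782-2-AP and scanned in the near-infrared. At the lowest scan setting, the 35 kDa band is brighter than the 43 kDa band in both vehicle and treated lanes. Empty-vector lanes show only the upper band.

Is there any reason to repeat these blots? There would be if I were chasing the trace of fragment that cells make by themselves. This polyclonal can fail there, overlapping immunogen notwithstanding, and hide the loss of over half that GSK3 inhibition can cause. For that job I would try Abcam ab57105 first and check it on control lysate, as reports from different labs conflict.

But our fragment comes from a plasmid and is bright in every lane I need to compare. Sensitivity is plainly adequate, and the empty-vector lanes support the band's identity. I will keep the antibody and use the existing scans.

I will confirm that the raw bands are unsaturated, draw boxes that keep the two species apart, and subtract the nearby background. Next I will divide the fragment by its loading control and scale each treated value to its matching vehicle. Full-length/loading control and fragment/full-length will go alongside as cross-checks. The write-up will give the change in soluble, overexpressed fragment across the five replicates, without assigning a mechanism.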